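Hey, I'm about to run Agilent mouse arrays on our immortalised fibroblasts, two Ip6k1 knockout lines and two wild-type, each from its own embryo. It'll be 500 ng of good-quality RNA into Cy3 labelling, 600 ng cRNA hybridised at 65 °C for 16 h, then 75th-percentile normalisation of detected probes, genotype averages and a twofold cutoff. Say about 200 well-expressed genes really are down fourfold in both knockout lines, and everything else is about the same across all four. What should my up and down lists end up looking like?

A fourfold decrease is two log2 units, leaving a full unit of margin beyond the cutoff. The question is whether normalisation or noise could consume that margin.

Percentile scaling assumes that the 75th percentile represents the same abundance in both genotypes. The changes here are all downward, so that assumption is slightly violated. However, 200 genes are only roughly 1 to 2% of those detected, and only those crossing the percentile move it. Unchanged knockout genes might consequently rise by a few percent, far short of twofold.

Labelling and hybridisation differences that affect a whole array largely cancel on scaling. Remaining probe noise at good intensity is roughly 0.1 to 0.3 log2 units, and averaging two lines reduces it, so false twofold changes should be rare and concentrated near background. Separate embryos and immortalisation could introduce real line differences, but the stated similarity of all other genes excludes that here.

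The down list should therefore contain nearly all of the 200 genes, at about fourfold or slightly less, with some represented by multiple probes. The up list should be empty or nearly so, apart from a few dim, borderline probes. That lopsided result would faithfully reflect the biology.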